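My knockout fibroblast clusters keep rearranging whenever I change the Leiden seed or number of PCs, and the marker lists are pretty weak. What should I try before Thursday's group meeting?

Most likely your fibroblasts are one fairly continuous population, and Leiden is drawing arbitrary boundaries through it. That is common in cultured cells and doesn't mean the knockout did nothing.

First color the UMAP by UMI count, mitochondrial fraction, cell cycle phase and sample. If clusters follow quality, tighten the filtering, and if they follow phase, regress it out or look within G1. Correct for batch only if it is separate from genotype.

Then fix 2,000 variable genes and about 20 PCs, and run resolutions from 0.1 to 0.8 with ten seeds each. Keep only splits that recur (an adjusted Rand index above roughly 0.8 is a useful guide), appear across replicates and have clear markers.

If none survive, skip clustering and compare knockout with control directly. Use pseudobulk DESeq2 if you have about three independent samples per group, and keep it descriptive otherwise. Scoring proliferation, matrix, myofibroblast and interferon signatures will show gradients, and cNMF can look for others later.

For Thursday, I'd show the UMAP by genotype, the stability plot and the scores per sample. Bring protein or editing evidence for the knockout too, since an edited gene can still make normal amounts of transcript.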